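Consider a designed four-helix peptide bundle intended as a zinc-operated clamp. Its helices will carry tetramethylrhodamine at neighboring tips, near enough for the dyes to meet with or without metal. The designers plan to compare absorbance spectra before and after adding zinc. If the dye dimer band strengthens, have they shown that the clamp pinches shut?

Dimer abundance depends on contact and alignment together, so it marks state without fixing direction. Indeed, acid increases tetramethylrhodamine stacking while separating heavily labeled gate sites in a detergent-solubilized KcsA variant. That reversal isn't established for peptides, so allow either outcome.

Energy transfer between identical dyes increases with proximity and lowers anisotropy, r. Lone dyes lack it. Hence calculate Δ = r(0.05 dyes per helix) − r(0.5 dyes per helix) in each state. Because shortened lifetimes also elevate r, verify their constancy. Then call the motion pinching if zinc enlarges Δ.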